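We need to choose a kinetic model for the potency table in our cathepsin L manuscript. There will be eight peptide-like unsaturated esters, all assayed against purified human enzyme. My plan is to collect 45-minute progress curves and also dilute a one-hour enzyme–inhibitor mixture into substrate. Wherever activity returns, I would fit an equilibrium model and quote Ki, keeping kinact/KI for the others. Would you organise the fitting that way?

I would add a 12-hour preincubation before assigning any model. Some esters like yours shut cathepsin L down within half an hour and give back considerable activity after a 1-hour exposure, yet give back next to none after 12. Your rule would award them an equilibrium Ki that leaves out their lasting inhibition.

Make up 100 nM enzyme with 500 nM of each ester and sample at both times. Carry vehicle, a reversible standard and an irreversible standard through the same schedule. Dilute each 100-fold into 20 μM Cbz-Leu-Arg-AMC, around five times Km, at pH 5.5 and 25 °C. A steepening trace means that activity is returning, so wait for the slope to settle. Express that slope as a fraction of the vehicle rate at the matching age. The enzyme alone will be down by more than a third at the later sampling.

Then sort the compounds. Those with sizeable, unchanged recovery can take a reversible model for that time span. For those with none at either time, the 1-hour result was adequate and your original analysis can proceed.

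Any whose recovery decreases, or shows up only later, need more work. For a decrease, I favour an initial reversible complex that slowly becomes permanent, but a slow step to a tighter reversible state also fits, and the two call for different equations. Even a reversible aldehyde ends up at a few percent recovery.

To try to separate them, dialyse the 12-hour mixtures at length, reassay against dialysed vehicle, and look for the adduct by mass spectrometry. Native spectra taken after removing unbound ester are one option. They reflect gas-phase stability, and reversible adducts can survive mild collisions, so look for retention at high energy. Adopt an irreversible model only with both continued inactivity and a persistent adduct.

Print both timed recoveries in the table, and until those checks are done, give the changing compounds only an apparent potency with its incubation time.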